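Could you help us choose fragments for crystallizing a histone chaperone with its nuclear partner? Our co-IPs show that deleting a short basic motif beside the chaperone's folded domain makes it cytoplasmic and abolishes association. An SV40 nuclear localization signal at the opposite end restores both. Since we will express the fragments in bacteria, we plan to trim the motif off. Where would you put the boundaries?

Keep the motif and its flanks for now. Even from the opposite end, the basic SV40 signal may have stood in for it during binding, and your trimmed fragment would have neither. In the full-length chaperone, without SV40, change just the third residue of the four-residue import core, which importin needs least. Try alanine and a conservative replacement, confirm nuclear localization, and compare co-IPs with wild type and the deletion. If a nuclear mutant loses association, include the motif. If both bind, trimming remains unproven, because the other basic residues could contribute.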